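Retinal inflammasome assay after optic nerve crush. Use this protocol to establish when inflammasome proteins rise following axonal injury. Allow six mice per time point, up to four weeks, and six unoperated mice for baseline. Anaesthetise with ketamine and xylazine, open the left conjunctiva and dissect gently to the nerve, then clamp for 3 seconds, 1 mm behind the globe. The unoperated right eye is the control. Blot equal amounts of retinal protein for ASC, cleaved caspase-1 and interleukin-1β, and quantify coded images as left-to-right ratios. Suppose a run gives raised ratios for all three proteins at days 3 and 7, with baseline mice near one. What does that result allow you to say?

I picture what the left retina goes through. Both eyes share the anaesthetic. The left then feels a few minutes of gentle traction while tissue outside the sclera is parted, followed by three seconds of clamping that leaves its ganglion cell axons injured for good.

Could the approach alone inflame it? The unoperated eye cannot tell me, but the retina lies behind the sclera and its blood barriers, and the globe is never entered. A conjunctival wound would have to sustain retinal caspase-1 cleavage for a week to explain this. That seems unlikely beside the effect of thousands of degenerating neurons.

Interrupted blood flow could do it, but seconds of compression are too brief unless the artery is damaged, which a fundus check would reveal. Meanwhile, any glial response in the right eye would tend to shrink the ratios.

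I would conclude that optic nerve crush raises retinal ASC, cleaved caspase-1 and interleukin-1β by day 3, with elevation still present at day 7. The cleavage supports inflammasome activation, especially if the interleukin band is the mature 17 kDa form. A sham group would formally exclude the approach, but I expect the conclusion to hold. The blots do not identify the sensor, the responding cells or a role in cell death.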